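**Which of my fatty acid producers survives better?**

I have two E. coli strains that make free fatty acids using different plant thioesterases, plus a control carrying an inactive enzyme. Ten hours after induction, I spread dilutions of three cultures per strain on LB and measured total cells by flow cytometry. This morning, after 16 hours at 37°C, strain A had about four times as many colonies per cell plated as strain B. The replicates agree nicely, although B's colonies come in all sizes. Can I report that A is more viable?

**Best answer**

Cells stressed by their own product can keep forming new colonies for about five days, and even similar strains differ in that delay. This morning's count therefore mixes survival with recovery speed. B could overtake A or stay low. Your replicates share the bias, so their agreement cannot settle it.

Keep those plates, including the sparse ones, and count until each strain levels off. Dot today's colonies, bag the plates against drying, and leave them at room temperature beside an uninoculated plate. Mark newcomers daily. Allow at least five days, and finish once every strain has gone two consecutive days without additions. Evidence for the five-day figure is thin, so let your own counts set the end.

From plates finishing with 30–300 colonies, calculate CFU/mL = colonies / (mL plated × dilution as a fraction). Divide by your cytometry cells/mL and compare those culturable fractions. The control should come out near one. Report how long each strain took as a separate result.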